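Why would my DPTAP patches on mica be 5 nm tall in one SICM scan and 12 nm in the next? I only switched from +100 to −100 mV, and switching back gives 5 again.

You're almost certainly seeing surface charge contrast. DPTAP is positive and mica is negative, and their counterion clouds change the current through the pipette differently, depending on the bias polarity. The feedback therefore stops at different distances above the two surfaces, and that difference is added to the real step. The immediate return to 5 nm fits this well and argues against damage or a second bilayer.

The bilayer itself should be around 4–5 nm thick, but don't assume that the +100 mV image is exact just because it looks right. Don't average the polarities or interpolate to zero bias either. The stopping distance peaks near zero charge and falls for either sign, so the errors don't cancel.

- For the true thickness, measure the step from one DPTAP bilayer to another stacked on it, where the stopping distances match. It should read the same at both polarities. Without stacks, use AFM at about 100 pN, or estimate both stopping distances with a Poisson–Nernst–Planck model of your pipette and correct the step.
- To shrink the effect, try 300–500 mM salt if the patches tolerate it.
- For charge information, align and subtract the two images. In 150 mM NaCl, with continuous feedback, a 99% setpoint and a 10–50 nm inner radius, the charge difference in mC/m² is roughly 5.8 times the height at −100 mV minus that at +100 mV, in nm. Under those conditions, your patches would be about 40 mC/m² more positive than the mica.

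If a stacked step comes out well above 5 nm, check the z calibration on a step standard and measure a patch by AFM in the same buffer.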